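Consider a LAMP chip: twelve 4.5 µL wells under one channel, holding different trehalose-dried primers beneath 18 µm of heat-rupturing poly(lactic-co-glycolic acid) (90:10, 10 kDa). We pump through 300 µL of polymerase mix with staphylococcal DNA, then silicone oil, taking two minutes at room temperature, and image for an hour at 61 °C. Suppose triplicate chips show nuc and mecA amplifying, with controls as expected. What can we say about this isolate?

Because the wells share a channel, we might worry that primers wash between them during filling and put a signal in the wrong place. That would require the film to open before the oil arrives. At room temperature, however, this lactide-rich polymer is glassy and takes far longer than two minutes to hydrolyse, so the primers stay covered until we heat the isolated wells. The controls and agreement across three chips support reading each well independently. We can therefore take nuc as identifying Staphylococcus aureus and mecA as showing that it carries the gene for the low-affinity penicillin-binding protein PBP2a. The isolate is, by genotype, methicillin-resistant S. aureus (MRSA).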